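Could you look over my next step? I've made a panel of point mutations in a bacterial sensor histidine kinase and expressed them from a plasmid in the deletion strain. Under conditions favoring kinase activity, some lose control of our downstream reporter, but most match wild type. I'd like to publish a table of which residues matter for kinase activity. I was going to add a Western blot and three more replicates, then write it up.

Your readings come from the end of a signaling chain, which can reach its full response while the kinase runs far below its normal rate. Severely impaired mutants can therefore match wild type. Keep the Western to check abundance, but spend the replicate effort on an autophosphorylation assay.

Purify the normal-looking variants first, plus wild type and a phosphoacceptor histidine-to-alanine control. If there is an attached receiver domain, change its accepting aspartate to alanine throughout.

Incubate equal protein amounts with [γ-32P]ATP, sampling while wild-type labeling is linear. After SDS-PAGE, divide background-subtracted radioactivity by Coomassie signal and fit the slope against time. Express it as a fraction of wild type's, using at least three repeats.

Set a threshold beyond the variation among wild-type preparations, perhaps an arbitrary one half. A variant clearly below it marks an important residue even with normal reporter output, provided size-exclusion chromatography shows no aggregation. Leave borderline cases open.

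If purification fails, report the kinase contribution as undetermined. Lowering expression might reveal defects, but that is unproven here, so check it with a known weak variant.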